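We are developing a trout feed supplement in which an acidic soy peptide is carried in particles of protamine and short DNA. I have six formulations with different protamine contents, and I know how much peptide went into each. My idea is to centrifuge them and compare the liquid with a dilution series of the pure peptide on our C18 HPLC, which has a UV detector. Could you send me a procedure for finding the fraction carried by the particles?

Add the same concentration of protamine to every standard and every separated supernatant. An acidic peptide can partly lodge in the HPLC and leave with the next injection, most noticeably when it is concentrated and protamine is lacking. Even 98% acetonitrile may not prevent this. A pure dilution series would then give too shallow a slope, so you would overestimate free peptide and undervalue your particles.

1. Clear the particles before adding anything, or you may shift the binding. Start with two spins of two hours at about 21,000 g and 4 °C, moving the liquid to a fresh tube between spins.
2. Make four or more peptide levels in water, preparing each twice independently.
3. Pipette 10 µL of 1.5 mg/mL protamine into 190 µL of each standard and supernatant, even those already containing some. The extra 75 µg/mL is meant to ensure that every vial has enough.
4. Look for cloudiness. If it develops, try acidifying fresh standards and separated supernatants before the addition, then revalidate.
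5. Elute with roughly 3.5–66.5% acetonitrile over 15 minutes in 0.075% TFA, monitoring 215 nm. Protamine must separate from your peptide.
6. Inject your strongest standard with and without protamine, placing a protamine-only blank after each. Peptide should be negligible in the blank following the supplemented standard.
7. Test whether peptide area is constant from 75 µg/mL protamine to the largest total you expect. Add more if the area climbs or carry-over continues. Also check recovery of a known peptide addition to a real supernatant.
8. Run the formulations with standards before and after them. Plot the standards at their original concentrations, which cancels the dilution.
9. Calculate the percentage carried as 100 × (1 − supernatant concentration / total applied concentration).

The evidence for this treatment is narrow and qualitative, and its mechanism is unproven, so let steps 6 and 7 decide the dose for your soy peptide.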